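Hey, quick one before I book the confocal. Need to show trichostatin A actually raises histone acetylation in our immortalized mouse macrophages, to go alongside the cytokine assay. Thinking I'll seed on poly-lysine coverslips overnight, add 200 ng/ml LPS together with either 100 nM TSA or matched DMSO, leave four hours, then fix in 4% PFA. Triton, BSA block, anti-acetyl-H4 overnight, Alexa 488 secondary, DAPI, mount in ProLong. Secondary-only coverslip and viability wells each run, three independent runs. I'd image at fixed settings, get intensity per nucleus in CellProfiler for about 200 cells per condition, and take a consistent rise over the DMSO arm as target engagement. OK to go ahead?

I'll start with whether this exposure should give a visible signal. TSA inhibits the main nuclear histone deacetylases at low nanomolar concentrations, and histone acetyl groups turn over quickly, so 100 nM for four hours should raise bulk H4 acetylation clearly. LPS also changes acetylation, particularly at inflammatory genes, but both arms receive it. The difference is therefore attributable to TSA under the stimulated conditions relevant to your cytokine assay, and an unstimulated arm isn't needed for that claim.

Could the staining create a false rise? TSA can loosen chromatin and might improve antibody access, but that would itself largely follow from increased acetylation. It could affect the apparent fold change without undermining the conclusion. PFA followed by Triton is suitable for nuclear histones, and fixation should stop the enzymes before the mark is lost. Macrophage Fc receptors can bind antibodies despite a BSA block, but that signal should be mainly at the surface or in the cytoplasm. Confocal sectioning and a DAPI mask exclude most of it, and your secondary-only coverslip shows the background from the secondary and autofluorescence.

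I also wonder about changes in the cells themselves. TSA can alter cell cycle distribution and nuclear size, and eventually cause apoptosis, all of which affect intensity per nucleus. Over four hours, I would expect those effects to be small beside the acetylation increase, and the viability wells cover substantial toxicity. Very bright treated nuclei could saturate the detector at fixed settings, but that would understate a rise rather than invent one.

Finally, the claim matches the measurement. You are asking whether TSA engaged its target, which does not require showing that acetylation at a particular promoter caused the cytokine response.

I'd book the confocal and go ahead as planned. I'm confident that a consistent rise over DMSO carries little risk of misleading you about target engagement.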